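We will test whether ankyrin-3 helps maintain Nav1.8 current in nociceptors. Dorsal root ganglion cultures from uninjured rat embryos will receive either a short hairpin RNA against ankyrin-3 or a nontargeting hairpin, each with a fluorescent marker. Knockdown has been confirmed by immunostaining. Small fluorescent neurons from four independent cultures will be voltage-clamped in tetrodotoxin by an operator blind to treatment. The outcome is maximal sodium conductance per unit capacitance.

The recorded conductance arises from channels in the surface membrane. Signaling through cAMP is thought to deliver additional channels, which ankyrin-3 then shields from endocytosis. Losing ankyrin therefore changes little at rest, and a comparison of resting cells could wrongly suggest that it has no role.

Once knockdown is established, each coverslip in the primary comparison will receive 250 µM 8-Br-cAMP for 30 minutes at 37°C, directly before a short recording window of fixed length. Smaller unstimulated groups will be kept for both hairpins.

We will first test whether stimulation raises conductance in nontargeting controls. If it does not, a null result will be reported as uninformative. The primary estimate will be the difference between stimulated knockdown and stimulated control cells, adjusted for culture, with a 95% confidence interval. We expect no reduction at rest and will test the interaction between hairpin and stimulation.

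Each stimulated group will contain about 16 × (SD/difference)² cells, giving 80% power for this comparison. Because prior evidence is limited, a local pilot will supply the SD and confirm sensitization.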